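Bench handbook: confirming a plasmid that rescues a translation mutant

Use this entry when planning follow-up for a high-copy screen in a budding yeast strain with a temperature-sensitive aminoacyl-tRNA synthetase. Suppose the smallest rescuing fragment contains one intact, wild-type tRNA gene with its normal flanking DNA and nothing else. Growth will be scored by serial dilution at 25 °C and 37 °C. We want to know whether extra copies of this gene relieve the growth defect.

Protein-coding hits can need an extra control, because a vector junction or epitope tag can change the protein's C-terminus. With Sgv1 in H3K36R yeast on caffeine, that change produces suppression which the wild-type gene cannot give. Such hits are retested as full-length, untagged genes.

This fragment encodes an intact tRNA. Its product is never translated, so there is no C-terminus to alter and no reading frame to follow into the vector. Use the standard confirmation.

1. Transform the purified plasmid into a fresh stock of the mutant. A colony picked from a screen may carry a chromosomal suppressor, and fresh cells show whether rescue travels with the plasmid.
2. In parallel, transform the mutant and its wild-type parent with empty vector. These define the defective and normal levels of growth under the same selection.
3. Pick at least three independent transformants of each. Copy number varies among cells, so a single colony can be unrepresentative.
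4. Grow the cultures at 25 °C in selective medium and adjust them to equal density. Selection maintains the plasmid, and equal starting numbers make the spots comparable.
5. Spot tenfold dilutions of all strains together on two selective plates, and incubate one at each temperature. The 25 °C plate checks loading and viability, while the 37 °C plate tests rescue.
6. Photograph the plates at matched times and compare each candidate row with the mutant carrying empty vector. Growth at greater dilutions at 37 °C, with similar growth at 25 °C, indicates suppression.
7. Record the tRNA locus, fragment boundaries and vector. Many tRNAs are encoded at several loci, so readers need to know which one was used.

When the fresh transformants show consistent rescue, enter the tRNA gene as a dosage suppressor and proceed without building any further controls for protein tails.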